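A cell biologist might assume that a fusion assay's schedule will serve equally for an intact receptor and a shortened one patched with a peptide. It can underrate the patched version, probably because that version engages slowly and needs a preincubation with the peptide.

Likewise, a chemist may test every light-activated catalyst in the DMSO-rich mixture that dissolves iridium compounds. Deazaflavin oxidises this solvent and decays faster, concealing how well it works in buffer. Each protocol has a built-in favourite.

Exercise

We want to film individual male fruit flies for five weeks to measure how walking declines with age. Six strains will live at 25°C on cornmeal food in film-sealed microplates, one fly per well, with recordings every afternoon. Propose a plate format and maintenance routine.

Solution

One routine must accommodate six genotypes, and any uniform condition penalises those furthest from their preferred range. Like the assay schedule or solvent, the replacement interval could pick the winners. With weekly changes, sensitive strains may die early, leaving few and unrepresentative old flies to film.

Their trouble appears to come from condensation rather than dried-out food. Bigger wells are no cure and may worsen late survival, but fresher plates help. Use 96-well plates with about 170 µL of food per well, cooled and surface-dried. Every 2–3 days, aspirate all flies through crosses cut in the film into matching positions on new plates. Lengthen that interval only after a five-week pilot of every strain.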